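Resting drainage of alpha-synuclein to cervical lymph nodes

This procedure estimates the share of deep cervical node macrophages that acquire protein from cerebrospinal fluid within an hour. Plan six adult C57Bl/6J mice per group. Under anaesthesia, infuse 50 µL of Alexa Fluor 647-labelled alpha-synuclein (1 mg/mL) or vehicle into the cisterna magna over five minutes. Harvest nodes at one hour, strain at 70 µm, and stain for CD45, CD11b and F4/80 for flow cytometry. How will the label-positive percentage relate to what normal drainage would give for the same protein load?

The cytometer will report Alexa Fluor 647 in or on a macrophage, whatever force carried it to the node. If resting drainage delivered almost nothing within an hour, could I still see plenty of positive cells? That depends on how much the infusion disturbs the system.

An adult mouse holds roughly 35 to 40 µL of cerebrospinal fluid and makes roughly 0.3 µL per minute. This plan adds more than the entire volume at 10 µL per minute, about thirty times the production rate. A few microlitres given slowly would be a modest disturbance, but the skull and spinal canal cannot simply accommodate 50 µL. Pressure will rise and drive fluid along the outflow routes, including those through the cribriform plate to the cervical lymphatics. Some may also escape around the needle into neck tissue, which drains to cervical nodes too. Either way, I would get an early, concentrated pulse of authentic labelled protein. The vehicle group cannot reveal this, because it has no label to displace.

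I also wonder whether protein released during straining could label bystander cells. It could add some dim positives, but dilution into cold buffer and prompt washing should keep that small beside the effect of the infusion.

I therefore expect the label-positive percentage to overestimate what normal drainage would give at one hour, probably substantially, although I cannot assign a correction factor. Some protein would drain normally, but this design cannot separate that share from forced outflow. I would give about 5 µL at 0.5 to 1 µL per minute, leave the needle sealed in place, and ideally monitor pressure. Keeping the 50 µg load would require 10 mg/mL, so I would check for aggregation and lower the dose if necessary.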